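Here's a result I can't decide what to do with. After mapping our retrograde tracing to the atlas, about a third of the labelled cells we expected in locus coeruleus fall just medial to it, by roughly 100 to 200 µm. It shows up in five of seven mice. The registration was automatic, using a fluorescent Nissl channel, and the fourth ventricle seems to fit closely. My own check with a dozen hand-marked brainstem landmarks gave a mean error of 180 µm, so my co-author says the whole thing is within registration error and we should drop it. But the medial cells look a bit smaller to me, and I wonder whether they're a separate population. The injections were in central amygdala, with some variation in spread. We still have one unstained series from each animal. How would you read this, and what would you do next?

I wouldn't drop it, but you can't yet call it a separate population. Your 180 µm includes your own marking error, so the registration may be better than that. It also says nothing about direction, and random error wouldn't usually favour the medial side. A shared registration bias could, though, and a well-fitted ventricle doesn't guarantee that a nucleus as thin as LC is correctly placed. My guess is that at least some are real neighbours of LC, since the zone medial to it contains smaller, non-noradrenergic neurons among the LC dendrites.

First, replot your landmark errors as signed mediolateral offsets for each mouse, especially near LC. If they point medially in the same five animals, suspect registration, though a consistent marking bias could look similar. If the whole labelled cluster is shifted and leaves lateral LC empty, registration is the likely cause. If the main cluster fits and these cells sit beside it, that favours anatomy.

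Then stain the spare series for TH, which takes the atlas out of the argument. Try one section first to confirm the tracer survives. Outline LC by its TH-positive cell bodies with the tracer channel hidden, then score each traced cell for TH and distance from that border. Positive cells within the compact cluster mean the atlas boundary was misplaced. Positive cells outside it are probably scattered LC neurons. Negative cells outside it are a different population, possibly pericoerulear neurons, Barrington's nucleus or the laterodorsal tegmental nucleus, depending on level. Adding ChAT in a free channel will help locate the last.

Measure soma areas on the unwarped images, blind to position, using only cells with a visible nucleus. Also compare the medial fraction with injection spread. If the two mice without these cells have the tightest injections, the projection may be to tissue beside the central amygdala, and you'd want a few small, confined injections before claiming otherwise.

If the argument still rests on the 180 µm, reslice and warp the atlas with known transforms, register that stack as usual and mark it blind. Scoring each against the truth separates your error from the software's, though the software will probably do worse on real tissue.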